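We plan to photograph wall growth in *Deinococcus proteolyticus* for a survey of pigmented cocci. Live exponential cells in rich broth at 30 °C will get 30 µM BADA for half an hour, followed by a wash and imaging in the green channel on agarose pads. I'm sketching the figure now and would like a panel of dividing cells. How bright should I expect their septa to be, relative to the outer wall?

Any ratio I gave you would assume that the probe enters every part of the wall in proportion to the building done there. A label that has to be incorporated needn't behave so evenly. Where it fails to go in, even a thick, fast-growing structure gives no signal.

Septa are under construction and have two layers, so you might expect them to outshine the rest. But if yours don't take up BADA, dividing pairs will look like single cells, and you will pass over the very ones you want for your panel.

That happens in a relative of your organism. In live *D. radiodurans*, a half-hour BADA pulse labels the periphery and leaves the septa essentially dark, although they grow. Nobody knows why, so for your species this is a suspicion to test.

Before settling the figure, give a culture 15 minutes in BADA, add the membrane stain Nile Red at 15 µM for another 15, wash, and image at once. Find the septa in red, then examine the same positions in green alone. If they are green too, you can measure your ratio. If they are only red, keep the counterstain in every sample and show growth with a chase: incubate the washed cells for one doubling and compare green and red-only wall lengths at the same division stage. Provided the label stays put, an increase in either length identifies a region that expands.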